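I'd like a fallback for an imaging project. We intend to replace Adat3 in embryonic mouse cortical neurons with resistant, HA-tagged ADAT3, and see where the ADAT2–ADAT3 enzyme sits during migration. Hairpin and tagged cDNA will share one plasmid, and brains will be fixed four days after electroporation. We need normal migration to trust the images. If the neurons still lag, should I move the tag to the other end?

You needn't fear that cells will receive the hairpin without the replacement, because both are on one plasmid. What that plasmid does, though, is overproduce a single component of an enzyme built from two. Components that normally steady each other can become insoluble when one outruns the supply of the other.

This is probably why even untagged ADAT3 fails to correct migration unless extra ADAT2 accompanies it. Your neurons are therefore likely to lag wherever the tag sits. You could reject a good construct, or a good hairpin, and any bright spots in your images might be aggregates.

Leave the tag where it is for now, and add an ADAT2 plasmid with a promoter active in the same cells. An untargeted partner can still need supplying, so failure without it is no proof of an off-target effect. Run tagged and untagged ADAT3 side by side, each with ADAT2, against knockdown and non-targeting controls. Titrate to the lowest dose that restores positioning. Move the tag only if the untagged pair rescues and the tagged pair, at comparable levels, does not.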